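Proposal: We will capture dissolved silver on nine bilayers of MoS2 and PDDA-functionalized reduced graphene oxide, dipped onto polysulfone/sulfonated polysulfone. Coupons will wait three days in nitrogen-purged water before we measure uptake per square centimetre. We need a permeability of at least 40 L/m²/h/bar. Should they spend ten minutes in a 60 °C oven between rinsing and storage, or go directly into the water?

Review: The familiar fear is that an oven will ruin the flow, but this nanosheet formulation should keep about 55 L/m²/h/bar after such brief heating, comfortably above your requirement.

More important is whether a freshly attached layer stays attached in liquid. When it doesn't, an effect of handling gets assigned to whatever is being studied. Gentle perfusion, for instance, detaches some membrane bulges from antibiotic-treated bacteria. These persist, which probably explains part of a delay in bursting that could be credited to a treatment. Your undried coating can partly float away in storage, so you would divide uptake by an area that is no longer fully covered and undervalue the sorbent.

Choose the oven. Partial drying prevents visible peeling on this support, probably by drawing the film into closer contact. Give each coupon 10 minutes at 60 °C after its final rinse, then immerse it. Do not continue to full dryness, which collapses the support's pores, and keep the nanosheet polycation, since free PDDA roughly doubles the permeability loss. Check for bare patches before adding silver and again afterwards.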